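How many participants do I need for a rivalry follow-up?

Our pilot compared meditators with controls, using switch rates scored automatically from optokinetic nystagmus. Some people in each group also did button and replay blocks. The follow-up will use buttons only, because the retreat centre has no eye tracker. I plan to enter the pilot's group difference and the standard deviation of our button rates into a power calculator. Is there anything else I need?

Put the difference on the button scale first. Eye-based scoring tends to pull low rates up and high rates down, even when it correlates well with buttons. You would be pairing a probably shrunken difference with an unshrunken standard deviation.

Using your button blocks, fit eye rate = h × button rate + f. Think of h as the share of switches detected and f as steady false alarms. Check h against replay, since noisy buttons lower it and would make you overcorrect. This behaviour has not been established across many detectors, so let your own fit decide.

If coefficients and tracking quality are similar across groups, use D = pilot difference/h. Otherwise, transform each mean by (mean − f)/h with its own coefficients before subtracting.

For 80% power at a two-sided 5% level, you need roughly 16 × SD²/D² people per group. Because D is squared, an h of 0.7 would mean that your original plan recruits about twice as many as necessary.

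Pilot estimates are uncertain, so bootstrap participants through calibration and comparison, and plan around a cautious D. State both raw and corrected differences in your protocol, and remember that reporting can itself change switch rates.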